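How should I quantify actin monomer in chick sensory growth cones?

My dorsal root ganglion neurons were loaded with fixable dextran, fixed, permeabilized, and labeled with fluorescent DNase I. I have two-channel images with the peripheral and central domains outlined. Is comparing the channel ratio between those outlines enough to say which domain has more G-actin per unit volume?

DNase I staining has a soluble component, actin monomer, and an anchored component from pointed ends and mitochondria. Detergent applied before fixation washes out the former. Dextran only accounts for volume, and blocking the probe with G-actin cannot distinguish monomers from ends.

So add sister coverslips permeabilized while alive. Give them 3–5 minutes in osmotically matched 100 mM PIPES (pH 6.9) containing 1% Triton X-100, 4% PEG 35,000, 5 mM each of EGTA and MgCl2, and 10 µM each of taxol and phalloidin. Rinse once, then fix. Label these alongside normally fixed cells with 5 µg/mL DNase I, using identical imaging for roughly twelve cones per group in each culture.

Within each domain, divide the extracted group's mean background-subtracted DNase I intensity by the normal group's, without dextran normalization. Present these residual fractions with your ratios.

A larger central fraction suggests you are underestimating peripheral enrichment, whereas a larger peripheral fraction could mean it is spurious. The organelle-rich center is the likelier winner, but support comes only from Aplysia, so let your coverslips decide.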